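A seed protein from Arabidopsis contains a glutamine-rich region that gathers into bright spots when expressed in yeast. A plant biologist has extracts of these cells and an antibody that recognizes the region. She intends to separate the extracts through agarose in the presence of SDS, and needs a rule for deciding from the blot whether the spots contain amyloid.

A smear requires polymers that both survive SDS and enter the gel. Boiling can affect each condition. It dissolves susceptible amyloid, removing a smear. It incompletely dissolves tougher amyloid, leaving one. It can also mobilize trapped material, probably by fragmentation, creating one.

Amyloid therefore need not smear unheated or collapse when heated. It follows that she should run unheated and 7-minute-boiled aliquots together and count a smear in either, verifying heating with a heat-sensitive amyloid control.

The resistant cases rest on limited observations, so she should seek confirmation with thioflavin T.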